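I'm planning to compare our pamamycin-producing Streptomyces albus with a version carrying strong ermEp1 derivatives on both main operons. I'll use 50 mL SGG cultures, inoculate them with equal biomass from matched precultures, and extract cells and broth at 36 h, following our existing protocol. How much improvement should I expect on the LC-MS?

Most people would first query uneven inocula, but you've matched those. I'd look at the endpoint you are carrying over to an altered strain. Conditions chosen around one competitor tend to flatter it. Chemists meet this when they compare photocatalysts in DMSO to keep iridium complexes dissolved: the rival catalyst, deazaflavin, breaks down faster there and looks unduly poor.

At 36 h your parent is near its peak, while the new strain may be just getting started. You could see a loss even if it eventually makes more.

Replacing the native promoters with ermEp1 derivatives can set production back from about 12 h to 24 h and lengthen it by days, probably by shifting transcription. Follow triplicates every 12 h for 96 h or more, until they plateau, and compare peaks. Measure timing and strength individually with reporter fusions. Include a strong promoter paired with a native-strength one to test balance, as two strong ones can reduce total yield.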